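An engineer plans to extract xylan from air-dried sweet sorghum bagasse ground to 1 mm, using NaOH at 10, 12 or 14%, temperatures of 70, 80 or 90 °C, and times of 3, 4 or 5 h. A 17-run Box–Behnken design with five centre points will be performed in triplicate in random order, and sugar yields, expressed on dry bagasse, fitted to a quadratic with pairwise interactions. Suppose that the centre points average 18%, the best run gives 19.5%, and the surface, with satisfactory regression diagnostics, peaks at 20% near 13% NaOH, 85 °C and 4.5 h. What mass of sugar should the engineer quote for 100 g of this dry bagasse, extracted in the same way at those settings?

Let's first place the proposed settings in the design. In coded units, 13% NaOH, 85 °C and 4.5 h are each halfway from the centre to the upper level. That puts us about 0.87 units from the centre, while the outer runs lie at 1.41, so we are interpolating within the tested region.

Could three levels per factor hide a shape that the quadratic gets wrong? In principle they could, but we would need a sharp ridge or dip between the runs to change the answer much. Over these narrow ranges, xylan dissolution and alkaline degradation should vary smoothly. The diagnostics are satisfactory, and the predicted peak is only half a percentage point above a yield we actually measured. A broad plateau could make the best settings uncertain, but it would barely change the yield. Choosing the fitted maximum adds a little optimism, probably a few tenths of a gram per 100 g as a rough estimate.

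Now we ask whether the quoted batch differs from the material behind the model. Air-dried bagasse retains water, and ignoring roughly 5–10% moisture would cost us 1–2 g. Here, however, both the yields and the requested 100 g are on a dry basis, so no further correction is needed. The bagasse, grind and procedure are also the same. Any bias in the sugar assay would carry into the quote, but nothing given suggests one, and we are predicting the same measured quantity. Because the percentage refers to whole dry bagasse, we do not multiply it by the xylan content.

We should therefore quote about 20 g of sugar per 100 g of dry bagasse, as a model prediction for 13% NaOH, 85 °C and 4.5 h. A rough allowance is 1 g either way, to be replaced by the prediction interval from the fit, and a confirmation run should land close to that figure.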